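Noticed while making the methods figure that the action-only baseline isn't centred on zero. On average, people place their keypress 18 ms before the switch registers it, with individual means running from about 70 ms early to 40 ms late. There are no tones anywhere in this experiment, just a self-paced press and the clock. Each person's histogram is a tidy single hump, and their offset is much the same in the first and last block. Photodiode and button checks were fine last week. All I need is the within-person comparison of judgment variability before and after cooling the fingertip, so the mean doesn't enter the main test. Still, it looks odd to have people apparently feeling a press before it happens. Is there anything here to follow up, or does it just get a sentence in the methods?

It just gets a sentence in the methods. A mean of 18 ms early, with stable individual offsets across that range, is ordinary for clock judgments. It doesn't mean people feel the press before it happens, because the finger starts moving before the switch closes, and matching a touch to a moving clock hand carries its own personal bias. A constant offset won't affect your comparison, provided you calculate variability around each person's own mean in each condition.

You could write, "Baseline judgments preceded switch closure by 18 ms on average (individual means approximately −70 to +40 ms), with offsets stable from the first to the last block."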